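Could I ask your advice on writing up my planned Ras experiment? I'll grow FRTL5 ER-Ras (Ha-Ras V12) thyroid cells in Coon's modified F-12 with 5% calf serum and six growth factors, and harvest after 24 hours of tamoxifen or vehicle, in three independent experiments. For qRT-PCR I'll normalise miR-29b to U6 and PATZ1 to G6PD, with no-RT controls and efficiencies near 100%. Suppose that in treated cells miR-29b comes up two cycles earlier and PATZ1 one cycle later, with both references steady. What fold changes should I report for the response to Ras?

I'll follow the RNA from the cells to the Ct. Extraction could leave small RNAs behind, but with a method that retains them, any loss should be similar in both arms. Faking two cycles would take a fourfold difference in miR-29b recovery while U6 stayed steady, which seems unlikely. At reverse transcription and PCR, the no-RT controls cover genomic DNA, and efficiencies near 100% let me treat each cycle as a doubling.

Could the references hide a shift? Ras can alter metabolism, including G6PD, but both references hold steady, so with equal RNA input I see no reason to adjust for that.

Going back to the source, tamoxifen could have effects apart from switching on ER-Ras. At usual inducing doses I'd expect Ras to dominate, though tamoxifen-treated parental FRTL5 cells would confirm the attribution.

I'd report miR-29b as up fourfold (ΔΔCt of −2) and PATZ1 mRNA as 0.5 times control, a twofold decrease (ΔΔCt of +1). I'd describe these as changes after 24 hours of tamoxifen-induced ER-Ras activation relative to vehicle, normalised to U6 and G6PD respectively. They don't by themselves show that miR-29b causes the fall in PATZ1.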